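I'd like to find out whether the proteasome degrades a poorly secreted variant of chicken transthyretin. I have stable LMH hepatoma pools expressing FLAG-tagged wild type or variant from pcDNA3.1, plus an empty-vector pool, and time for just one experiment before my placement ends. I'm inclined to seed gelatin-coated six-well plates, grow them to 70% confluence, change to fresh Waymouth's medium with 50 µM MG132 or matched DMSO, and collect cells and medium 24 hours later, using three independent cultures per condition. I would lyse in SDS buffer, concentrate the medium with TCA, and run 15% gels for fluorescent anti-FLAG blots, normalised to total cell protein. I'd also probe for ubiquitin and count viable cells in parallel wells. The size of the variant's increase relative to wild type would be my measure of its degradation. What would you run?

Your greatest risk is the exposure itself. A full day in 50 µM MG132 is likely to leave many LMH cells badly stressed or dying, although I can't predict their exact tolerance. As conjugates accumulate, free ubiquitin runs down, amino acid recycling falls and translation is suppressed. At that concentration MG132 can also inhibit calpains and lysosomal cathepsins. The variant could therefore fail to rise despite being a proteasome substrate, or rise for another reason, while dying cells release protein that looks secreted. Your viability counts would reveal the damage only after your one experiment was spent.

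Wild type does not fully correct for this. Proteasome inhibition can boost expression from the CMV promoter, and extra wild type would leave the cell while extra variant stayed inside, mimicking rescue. Could any single endpoint tell you whether production or destruction had changed? A band reflects both. Even a constitutive promoter depends on the cell's transcription machinery, so severe stress could instead lower the transgene's mRNA, weakening bands in cells and medium despite blocked degradation. A milder exposure reduces that risk without showing that synthesis stayed constant. With only one experiment, you should follow protein that has already been made.

I would pretreat for one hour with 10 µM MG132 or DMSO, rinse, and continue each treatment with 50 µg/mL cycloheximide in serum-free Waymouth's, so that albumin does not swamp the TCA pellets. Collect cells and medium at zero, three and six hours, keeping your replicates, ubiquitin blot and viability counts. Add cellular and secreted FLAG, scaled to the whole well, and divide by each arm's own starting value. If total variant falls and MG132 slows the loss in viable cells, that supports proteasomal degradation. Little loss in either arm would leave slower turnover possible.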